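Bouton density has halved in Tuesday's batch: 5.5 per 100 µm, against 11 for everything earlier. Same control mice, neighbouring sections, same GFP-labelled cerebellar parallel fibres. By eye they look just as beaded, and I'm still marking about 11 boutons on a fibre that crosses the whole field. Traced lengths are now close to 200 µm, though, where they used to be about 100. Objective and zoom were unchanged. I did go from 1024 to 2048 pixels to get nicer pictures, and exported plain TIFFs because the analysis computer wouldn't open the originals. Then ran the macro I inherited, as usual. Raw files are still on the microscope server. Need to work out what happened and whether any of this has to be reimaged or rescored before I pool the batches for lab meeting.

This is almost certainly a calibration error. Going from 1024 to 2048 pixels at the same zoom halved the pixel size, and the macro is probably applying the old value, either hard-coded or as a default for uncalibrated TIFFs. That doubles every length and halves the density. The field is still about 100 µm wide, so your 11 boutons per crossing still mean 11 per 100 µm.

To confirm, read the pixel sizes from one old and one Tuesday raw file on the server, expecting roughly 0.1 and 0.05 µm, then look in the macro for a Set Scale line or conversion factor. If that matches, you can halve Tuesday's lengths and recalculate, keeping the bouton marks. Nothing needs reimaging.

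Rescoring only matters if the macro also uses pixel-based settings for smoothing, bouton size or minimum segment length. Downsample a few of Tuesday's images to 1024 and score them blind under the old settings. If they agree with the corrected values, you can pool the batches. Otherwise, rerun the whole batch downsampled.

Also copy the raw files off the server now and try opening them with Bio-Formats in Fiji, which keeps the calibration. Then make the macro read each image's pixel size and stop if there isn't one.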